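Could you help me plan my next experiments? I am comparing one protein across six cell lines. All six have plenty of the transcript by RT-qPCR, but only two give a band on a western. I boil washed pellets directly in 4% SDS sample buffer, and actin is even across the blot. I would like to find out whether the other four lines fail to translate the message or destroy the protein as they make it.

First check whether those four lines really lack the protein. Even 4% SDS can underreport a target, and actin shows comparable loading without establishing target recovery.

1. Split each culture, including a positive line, into two equal washed pellets.
2. Lyse one in your usual buffer and one in the same buffer containing 300 mM NaCl, at about 50 µL per million cells. Avoid KCl, which precipitates SDS.
3. Sonicate and heat identically, run equal cell equivalents on one blot, and compare unsaturated bands normalized to actin.

If salt reproducibly reveals or strengthens the band, adopt it for all samples and confirm the band by knockdown. The evidence for salt is qualitative and limited to one protein, RGC-32, so let your paired lanes decide. If they match, keep your buffer and report the protein as undetectable under the conditions tested.

Should a revealed band remain weak relative to its mRNA, move on to proteasome inhibition and a cycloheximide chase in the salted buffer. Neither can show changes that stay below detection.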